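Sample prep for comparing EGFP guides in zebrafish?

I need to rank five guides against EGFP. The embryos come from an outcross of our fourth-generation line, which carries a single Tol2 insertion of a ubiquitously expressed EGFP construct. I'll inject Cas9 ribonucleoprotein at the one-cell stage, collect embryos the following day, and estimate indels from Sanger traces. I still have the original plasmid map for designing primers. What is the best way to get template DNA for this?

Lyse the embryos whole and use the lysate directly for PCR.

Extra preparation matters when the target is on a plasmid injected into the embryos being tested. Much of that DNA appears to stay unedited in the cytoplasm and dilute the signal, which calls for isolating nuclei through sucrose and doubling the ribonucleoprotein dose. Your EGFP has been inherited for generations as a chromosomal insertion. Every target copy is already nuclear, so the ordinary genomic workflow applies.

1. Inject about 1.5 fmol of ribonucleoprotein into the yolk at the one-cell stage. Keep the dose equal across guides, and leave some siblings uninjected.
2. At 24 hours, dechorionate and pool 20 normally developing embryos per guide. Don't select by fluorescence, since successful editing can dim it and you would discard your best-edited embryos. Siblings without the insertion simply contribute no EGFP template.
3. Remove the water and add 400 µL of 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Treat an uninjected pool the same way.
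4. Hold the tubes at 55°C for 2–3 hours, mixing now and then. Heat them to 95°C for 10 minutes to inactivate the protease.
5. Add 3 µL of lysate to a 30 µL PCR. Use your map to design a product of roughly 600 bp, with the cut site well away from either end.
6. Confirm that you have a single band, clean it up, and Sanger sequence it.
7. Compare each trace with the uninjected reference in TIDE, and order the guides by indel frequency.

If every guide comes out near the maximum, repeat at a lower dose to separate them. If one scores poorly while the others work and the injections were sound, you can take it to be a weak guide.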